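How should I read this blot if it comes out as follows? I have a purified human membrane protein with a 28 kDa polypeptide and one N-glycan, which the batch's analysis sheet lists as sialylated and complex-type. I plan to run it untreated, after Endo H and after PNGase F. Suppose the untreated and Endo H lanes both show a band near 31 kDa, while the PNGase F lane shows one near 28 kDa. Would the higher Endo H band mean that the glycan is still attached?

Read the higher band as protein with an uncleaved glycan, just as you propose.

A higher Endo H band needs a second thought when the glycan is one that Endo H can cut. In that case, a completely digested small membrane protein can still sit slightly above its PNGase F product. This rests on limited evidence from Drosophila Rh1. The likely explanation is the single GlcNAc left after cleavage, although the charge introduced when PNGase F converts asparagine to aspartate may produce some or all of the gap.

Your glycan is complex-type, which Endo H does not cleave, so the product bearing one GlcNAc never forms. An Endo H band level with the untreated band is exactly what you should see.

You can run the experiment in the standard way.

1. Denature the protein under conditions that keep it soluble, and divide it into three equal portions.
2. Give the first portion buffer without enzyme, and give the second Endo H in its reaction buffer.
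3. Add reaction buffer and nonionic detergent to the third before adding PNGase F, because SDS inhibits that enzyme.
4. Set up a known high-mannose glycoprotein, such as RNase B, with and without Endo H. Its shift on a stained gel will confirm that the enzyme is active.
5. Incubate all the tubes long enough for complete digestion, stop the reactions and match the final buffers.
6. Load your three portions in adjacent lanes, blot them, and compare each digest with the untreated protein.

The drop after PNGase F shows that the protein carried an N-glycan, and the lack of movement with active Endo H shows that the glycan resists it. You do not need to establish single-sugar resolution for either statement. If the lanes look as you describe, report an intact, Endo H-resistant N-glycan.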